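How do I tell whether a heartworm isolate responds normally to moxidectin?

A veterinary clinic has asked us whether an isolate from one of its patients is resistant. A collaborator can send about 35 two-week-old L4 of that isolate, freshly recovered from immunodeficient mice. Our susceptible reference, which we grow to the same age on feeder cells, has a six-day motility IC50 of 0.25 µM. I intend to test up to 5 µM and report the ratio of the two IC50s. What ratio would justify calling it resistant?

No ratio from that design would justify it, because your isolates also differ in how they were reared. Even susceptible L4 from mice can need over a hundred times more moxidectin than cultured ones, so they could easily keep moving at 5 µM. Feeder cells sustain movement without normal development. The larvae stay short, often moult incompletely and have degenerating cuticles and guts. This frailty is the likely, though unproven, reason for their sensitivity.

Here is what I would do.

1. Obtain mouse-reared reference larvae of the same age, and assay both isolates in the same medium.
2. Most importantly, extend the doses to 300–1,000 times your cultured IC50, as solubility permits. Expect a midpoint in the tens of micromolar. With 35 larvae, put five each in vehicle and 0.3, 3, 10, 30, 60 and 100 µM.
3. Before the shipment, check the top doses for precipitation in complete medium. Add 200–300 µM only if it stays dissolved. Match the vehicle to the highest solvent level and report concentrations as nominal.
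4. Run your cultured reference alongside, recording length and moulting in all groups. The size of the rearing effect rests on little evidence, and this lets you check it yourself.
5. Fit the day-six percentage immotile as bottom + (top − bottom) × C/(IC50 + C), where C is concentration. Confirm that the observed responses straddle 50%. If they never reach it, report the IC50 as above the highest usable dose. Without an upper plateau, call it approximate.
6. Calculate the isolate ratio only between groups reared alike. If both IC50s lie above the range, there is no ratio to report.

Even then, tell the clinic that a high paralysis IC50 does not itself establish resistance. Moxidectin can substantially reduce larval numbers in an animal even when such larvae are hard to paralyse in a dish.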